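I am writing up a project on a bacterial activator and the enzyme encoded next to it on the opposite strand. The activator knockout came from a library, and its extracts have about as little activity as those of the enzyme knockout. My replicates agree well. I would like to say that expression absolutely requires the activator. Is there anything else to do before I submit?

Yes, you need to establish that the enzyme gene survived construction of the activator knockout. A strain missing both would give exactly your result, reproducibly, even if the activator did nothing. The Keio ΔyqhC strain has this defect, since its deletion takes the beginning of yqhD too.

Start at your desk. Align the homology arms of the library primers to the parental genome and mark everything between them as missing. Overlay the current annotation, reading both strands and including promoters and binding sites for ribosomes and regulators.

If the marked stretch reaches the enzyme gene or its control region, withdraw the claim and report a combined disruption. Removing the cassette will not bring that DNA back. Delete an internal portion of the activator gene instead, leave the intergenic region whole, and confirm the junctions by sequencing.

Then assay the replacement beside the parent, the enzyme knockout and an unrelated knockout carrying the same marker. Test for rescue with the activator alone on a plasmid. Your conclusion may survive, but only a strain with an intact target can support it.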